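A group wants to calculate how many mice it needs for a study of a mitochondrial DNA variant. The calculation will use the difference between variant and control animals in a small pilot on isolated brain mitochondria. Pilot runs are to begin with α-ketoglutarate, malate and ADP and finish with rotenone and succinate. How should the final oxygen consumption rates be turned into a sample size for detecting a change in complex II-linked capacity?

Run the pilot with glutamate/malate in place of α-ketoglutarate/malate. For 80% power at the two-sided 5% level, mice per group ≈ 16s²/d², where s is the standard deviation and d the group difference.

After α-ketoglutarate, each group's reading equals its glutamate-start rate times a retained fraction, roughly 0.6 or less even with rotenone. Thus measured d = f₁R₁ − f₂R₂. The fractions can differ enough to erase a 20% gap, inflating the sample size enormously, and a common multiplier cannot restore that gap. Take both d and s from glutamate-started runs.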